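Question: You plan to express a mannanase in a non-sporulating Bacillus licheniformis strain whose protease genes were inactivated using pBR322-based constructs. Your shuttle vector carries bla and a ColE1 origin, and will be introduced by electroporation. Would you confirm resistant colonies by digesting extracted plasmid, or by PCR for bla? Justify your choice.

Model answer: The PCR presumes a starting state that has never been measured in this stock. Long-used lines often differ from their descriptions, and the difference is then ascribed to the manipulation. HepG2 cells, for instance, barely transcribe the gene NSD1, so a knockdown that changes nothing can falsely suggest redundancy.

Here, earlier engineering may have left vector DNA behind, which would make failed clones look correct. That is only a suspicion for this strain, but B. subtilis WB800 and WB800N do retain a chromosomal pBR322 derivative. It provides both a template for backbone PCR and a site where vectors can recombine, conferring resistance without free plasmid.

I would therefore extract plasmid, and require free DNA with the full expected digest, absent from untransformed cells. Testing those cells for bla and ColE1 should settle whether this host carries such remnants.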